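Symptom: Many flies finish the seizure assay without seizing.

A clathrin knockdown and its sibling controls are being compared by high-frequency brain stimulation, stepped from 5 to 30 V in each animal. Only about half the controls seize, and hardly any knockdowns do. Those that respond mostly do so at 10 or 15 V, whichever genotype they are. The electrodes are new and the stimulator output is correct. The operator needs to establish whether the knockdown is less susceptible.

Possible cause: The opening trains may be suppressing seizures at later steps. This protection can apparently outlast a five-minute rest and affect genotypes unequally. Assigning quiet flies thresholds above 30 V can then create a large, false threshold difference.

Remedy: The main fix is to skip the weak trains in a separate set of flies.

1. Before lengthening pulses, try a start well above the usual responding voltage in unstimulated animals, alongside the low start. Here, 20 V is reasonable.
2. Allocate each genotype at random to a 5 V or 20 V start, both rising by 5 V to 30 V.
3. Apply 0.1 ms pulses at 200 Hz for 2 s per step, rest five minutes between steps, and stop once the fly seizes. Count a non-responder only if single pulses still evoke giant fiber responses.
4. Use the proportion seizing as the main result, with a Fisher's exact test between genotypes for each schedule.
5. List seizure voltages for low-start responders separately, stating that they represent only part of the group. Seizing immediately at 20 V gives just an upper bound.
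6. Subtract the knockdown-minus-control difference at the high start from that at the low start. This measures schedule dependence, with approximate standard error √Σ[p(1−p)/n] over the four proportions p and group sizes n. At twenty flies per group, expect a 95% margin near 40 percentage points.

Interpretation: Fixed thresholds predict equal proportions under both schedules, so verify that before censoring or returning to one ladder. A knockdown that resists both is probably less susceptible at baseline. If it resists only the longer ladder, suspect prior stimulation, and check mounting time with high-start flies held an extra 15 minutes.

Cautions: Support for the effect is limited, and vesicle depletion is an untested explanation. Check every genotype and its control. Very sensitive mutants need 1 V increments from 1 V.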